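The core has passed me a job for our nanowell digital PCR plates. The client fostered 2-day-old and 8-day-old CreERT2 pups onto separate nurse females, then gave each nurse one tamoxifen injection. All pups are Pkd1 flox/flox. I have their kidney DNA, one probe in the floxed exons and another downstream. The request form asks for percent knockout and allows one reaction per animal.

Fostering still means dosing through milk, and fixed partitions count molecules just as droplets do. The older pups could therefore show far less deletion than their size suggests. I should build for 1% or less, while measuring each age directly, since that expectation has little data behind it.

Both alleles are floxed, so my percentage is 100 × (1 − R/R0), taking R as exon copies over downstream copies and R0 from wild type. At 1%, I'd be chasing a ratio change of 0.01. If my undeleted controls scatter by 0.02, I won't see it.

The exon probe would also count any excised circles still in the tissue, making deletion look smaller even in the younger group. I'll order an assay across the recombined chromosomal junction, calibrate it with a dilution series of deleted DNA in undeleted DNA, and run it at both ages beside uninduced controls.

I need 100 positives per sample for about 10% counting error. I'll check how much volume these plates actually read and request enough reactions to get there.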